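A hasty reader would take a well-fitting saturation curve for KPC-2, an antibiotic-degrading enzyme, as proof of a sound assay. Yet the usual phosphate buffer competes with the substrate, lowering the apparent efficiency without spoiling the fit. Varying the buffer concentration at fixed pH and ionic strength reveals it.

My other reading concerned enzymes that build iron-sulfur clusters. The ammonium acetate used to follow them by mass spectrometry slows them, possibly by tying up iron, while the spectra stay tidy. I take from both that good-looking data can't clear an ingredient that is always there in excess.

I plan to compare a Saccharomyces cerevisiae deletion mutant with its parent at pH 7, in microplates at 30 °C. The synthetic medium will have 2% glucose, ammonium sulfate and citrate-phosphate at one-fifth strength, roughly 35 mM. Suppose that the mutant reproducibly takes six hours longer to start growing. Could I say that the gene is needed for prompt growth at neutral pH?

Every well would share one generous dose of buffer, whose side effects could be large without ever showing as scatter. It stands where the phosphate and acetate stood, and my growth curves are the reassuring data. At pH 7 this dose itself causes a long lag. Nobody knows why, so I can't assume that both strains suffer equally. I might assign the gene a role in pH tolerance when it really affects tolerance of this buffer.

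I need a gentler medium that still stays near neutral. Using only urea would add its own slow growth and upward drift. With 2.5 g/L each of ammonium sulfate and urea, growth is preserved and most drift disappears, so I can halve the buffer to 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. I'll filter-sterilize it, check pH in my actual plates, and claim a defect at neutral pH only if the mutant's delay persists there.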